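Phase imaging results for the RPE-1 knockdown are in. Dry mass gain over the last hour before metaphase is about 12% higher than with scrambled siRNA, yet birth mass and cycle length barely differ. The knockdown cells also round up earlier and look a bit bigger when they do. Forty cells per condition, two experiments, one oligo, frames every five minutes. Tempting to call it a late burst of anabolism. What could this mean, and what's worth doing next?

My best bet is that earlier rounding is changing the measurement. An RPE-1 cell gains roughly 4% of its mass per hour, so your difference amounts to about 0.5% of cell mass. Thin lamellae easily lose more than that to thresholding and background subtraction, and when they retract, the recovered material looks like growth. Unchanged birth mass and cycle length can't settle it, because so small a gain would be invisible in either.

The next possibility is timing. If the knockdown prolongs prometaphase, the cells will appear to round earlier, and the hour before metaphase will cover different stages in each condition. They may also be slightly heavier at that point and so gain more in absolute terms, although looking bigger could just mean a flatter shape. It could also mean stronger mitotic swelling, which may bring in solutes that count as dry mass. A real anabolic burst comes last for now.

Reanalyse the movies before running anything new. Use a generous fixed mask with background fitted outside it, check rounded cells for phase unwrapping errors, and plot mass and area together. Align separately to rounding, nuclear envelope breakdown and anaphase, and express gain per unit mass. A step that follows area and reverses as the daughters spread suggests an artefact, while a difference that disappears on realignment is timing. Look at the two experiments separately, since they are your replicates.

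The quickest bench control is to round up interphase cells with brief trypsin or EDTA while imaging. Any apparent gain over those few minutes gives you the size of the shape bias.

If the effect survives, repeat it three times with a second oligo or a rescue, confirmed knockdown, a live DNA marker and frames every one to two minutes. Add a ten minute pulse of 20 µM OPP, scored in G2 and prophase, to test protein synthesis directly. Higher OPP wouldn't exclude swelling, whose contribution in RPE-1 is uncertain, so see whether the extra gain persists in 10 µM EIPA, checking that this suppresses swelling and spares G2 growth and OPP signal. If the effect vanishes on reanalysis, the early rounding is still worth following with that second oligo, as it may point to an adhesion or mitotic timing phenotype.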